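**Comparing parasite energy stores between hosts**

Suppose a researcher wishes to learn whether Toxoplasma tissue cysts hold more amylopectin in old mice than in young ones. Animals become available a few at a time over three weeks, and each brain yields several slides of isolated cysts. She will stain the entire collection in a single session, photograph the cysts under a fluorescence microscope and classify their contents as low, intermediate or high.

Such measurements come from the periodic acid–Schiff reaction, which makes amylopectin granules glow red. The strength of that glow reflects both the amount of polymer and the way the slide was preserved.

The decisive choice is therefore made on harvest day. Cover the deposited cysts with 4% paraformaldehyde in phosphate-buffered saline (PBS), leave them for 30 minutes, and refrigerate them in PBS at 4 °C until the collection is complete. Do this for both age groups, and use common staining times, exposure and cutoffs.

Anyone trained on glycogen may reach for alcohol, fearing losses into the buffer. Amylopectin, however, resembles starch and stays put in cold water. Cysts fixed and held in methanol at −20 °C fluoresce less, so they slip into lower classes even when relative patterns remain recognizable. Never combine intensities from the two preparations.

The size and mechanism of this effect are unsettled, as is the permissible time in PBS. Check the latter by staining portions of one preparation after a day and after three weeks.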